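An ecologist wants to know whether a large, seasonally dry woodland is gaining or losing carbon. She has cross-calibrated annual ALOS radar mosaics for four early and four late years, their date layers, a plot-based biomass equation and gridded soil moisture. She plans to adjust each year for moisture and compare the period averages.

**Question 1. Which detail about her images matters most?**

They are ready-made mosaics, assembled from satellite paths recorded on different days. A path that was wetter in the later year typically appears as a stripe of growth, and one that was wetter earlier as loss. Yet these stripes may follow soil moisture only weakly, probably partly because the provider has already adjusted the paths. Her correction can therefore leave them in place, and averaging merely dilutes them.

**Question 2. How should she find and handle the misleading acquisitions?**

She should let the change maps reveal them.

1. At one hectare and in linear power, compute 100 × (late − early) / (early × years elapsed) for all 16 year pairs.
2. Take a window covering at least three or four paths, initially 240 km across track by 90 km along it. Separate each map into path combinations using days between acquisitions.
3. Find each segment's first and third quartiles, and its share of wooded pixels (above 10 Mg C/ha) exceeding the median change across all pairs.
4. Flag segments with any statistic outside its 10th–90th percentile range among that window's segments and pairs.
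5. Repeat in shifts of one-third of a window, masking an area from a pair when most of its windows flag it.
6. Average each period's full-resolution backscatter and dates, weighting each year by its surviving pairs at that pixel.
7. Convert to biomass, subtract and divide by the pixel's interval. Model weighted standard error against backscatter at stable sites, and propagate it with calibration error.

**Question 3. How far can she trust the result?**

Its advantage over moisture correction is unquantified, so she should verify that seams fade, stable sites stay flat and known clearings survive. She should also vary the window and percentiles, and consider omitting badly striped years. Period-wide bias goes undetected, brief disturbances may be missed, and saturation near 50–75 Mg C/ha excludes dense forest.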